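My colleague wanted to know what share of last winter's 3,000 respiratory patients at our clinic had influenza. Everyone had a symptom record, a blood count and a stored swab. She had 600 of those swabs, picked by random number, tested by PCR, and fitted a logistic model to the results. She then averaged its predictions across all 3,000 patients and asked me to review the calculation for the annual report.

A hasty average would misstate prevalence if the model came from another site or season, because it would lean towards the training prevalence and absorb unrelated differences between patients. Confirmed local diagnoses would then be needed. Here, however, the training patients are a random, PCR-tested sample of the very population being described, so nothing has been transferred. Her average is sound. She should report it with a confidence interval, obtained by resampling patients and repeating both the fitting and the averaging. No further swabs need testing.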